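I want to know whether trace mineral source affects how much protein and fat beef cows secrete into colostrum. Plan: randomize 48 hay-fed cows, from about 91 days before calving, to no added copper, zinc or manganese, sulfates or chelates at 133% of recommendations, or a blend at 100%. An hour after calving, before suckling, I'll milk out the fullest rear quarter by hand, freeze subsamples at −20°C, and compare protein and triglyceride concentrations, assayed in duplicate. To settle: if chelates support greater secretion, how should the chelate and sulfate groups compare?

The amount secreted is concentration multiplied by volume, and the plan records only concentration. Could volume vary enough to matter? First-milking yield differs severalfold among beef cows, and mineral source could itself shift it, so randomization offers no protection. Because lactose draws water into colostrum, a more productive gland can also give a more dilute secretion.

For illustration, 500 mL at 150 g/L contains 75 g of protein, whereas 800 mL at 120 g/L contains 96 g. The second cow secreted more but would rank lower. Triglyceride follows the same arithmetic.

The quarter is already being milked out, so record its full volume and mix well before subsampling. Multiply by each cow's concentrations and report grams per sampled quarter, since the fullest quarter would overestimate the udder if multiplied by four.

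If chelates support greater secretion, the chelate group should yield more grams of protein and triglyceride per quarter than the sulfate group. Its concentrations could be higher, equal or lower, and cannot settle the question alone.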